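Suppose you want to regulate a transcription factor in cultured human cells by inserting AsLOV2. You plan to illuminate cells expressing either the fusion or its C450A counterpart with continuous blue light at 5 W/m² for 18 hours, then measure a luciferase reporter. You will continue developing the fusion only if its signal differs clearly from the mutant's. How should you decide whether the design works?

**1. What would a hasty verdict get wrong?**

It could reject a working switch. Similar signals from the two illuminated constructs might mean that neither responds or that both do. Losing the photocycle cysteine does not guarantee indifference to light. In *E. coli*, an AraC hybrid containing AsLOV2 C450A is active in the dark but turns off during 16 hours of steady blue light at roughly 6 W/m². The long exposure may drive the mutant domain into its lit state, or heat from the lamp may contribute. Your human-cell fusion might or might not behave similarly, so its control needs testing.

**2. How do you test the control?**

Seed matched plates with replicate wells expressing the C450A fusion, the transcription factor without an insert, and the candidate switch. Wrap one plate in foil while allowing gas exchange. Put both in the same incubator and deliver the full 18 hours at 5 W/m², measured at the cells. A shorter or dimmer exposure would answer a different question. Check the medium temperature in both plates, then lyse and assay them alike. For each construct, divide the exposed signal by the wrapped signal. The insert-free protein reveals any effect of illumination on the cells or reporter that does not require the LOV domain.

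**3. How do those ratios settle the matter?**

A C450A ratio of one, within replicate variation, supports using it as a light-insensitive control for this schedule. If that ratio moves while the insert-free ratio stays near one, the mutant fails as a control, and its response is no reason to call the candidate's response an artifact. If both move, resolve the general effect of illumination first. Continue developing the fusion if it differs from its own wrapped duplicate by clearly more than the insert-free protein does.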